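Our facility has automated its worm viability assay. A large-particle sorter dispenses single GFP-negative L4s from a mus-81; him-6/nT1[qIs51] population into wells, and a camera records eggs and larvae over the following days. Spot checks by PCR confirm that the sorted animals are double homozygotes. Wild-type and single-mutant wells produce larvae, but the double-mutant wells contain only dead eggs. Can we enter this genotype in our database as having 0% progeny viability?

The usual validation checks sorting purity and adds wells, but neither step detects a bias shared by the whole source population. Having nT1 parents can lower apparent viability even in correctly sorted animals that lack it.

Load a mus-81/hT2; him-6 stock with GFP-marked hT2, sort first-generation non-green L4s, and calculate larvae divided by eggs laid. Expect somewhat under a fifth to hatch. The cause is unknown and direct comparisons are few, so run both stocks together. Record each value with its parental balancer, and withhold the label of complete lethality.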